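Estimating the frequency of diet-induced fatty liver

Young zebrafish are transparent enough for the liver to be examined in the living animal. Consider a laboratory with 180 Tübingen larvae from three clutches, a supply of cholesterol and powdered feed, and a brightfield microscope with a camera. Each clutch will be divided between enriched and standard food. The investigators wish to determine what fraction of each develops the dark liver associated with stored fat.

The most consequential decision is the gap between the final meal and observation, which should be about 48 hours. Prompt scoring seems sensible, since an unfed animal might be expected to use up its liver fat. In fact, the opacity produced by light-scattering droplets intensifies during fasting. Observation within the first day can overlook a quarter to a third of responding larvae, whereas almost all are evident after the second. Raising dietary cholesterol is no substitute. Movement of fatty acids from other tissues may explain the darkening, but this remains unproven.

Begin on day 6 after fertilization, offering feed with 4% cholesterol by weight twice a day. Prepare the siblings' feed in the same way, omitting the cholesterol. Serve the final meal at 12:00 on day 13, and rehouse both groups in clean water without food at 14:00. Leave them unfed until 14:00 on day 15.

Then anesthetize the larvae and capture images under constant illumination, exposure and white balance. Classify each liver by eye and calculate the following ratio, which decreases with opacity:

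Gray ratio = mean gray value of liver / mean gray value of adjacent muscle.

Extended starvation can produce steatosis by itself, so the interpretation depends on clear livers in the equally fasted controls. Verify fat in a sample using Oil Red O or a lipid droplet reporter. As the schedule has a small evidence base, also house some larvae singly, photograph them at 0, 24 and 48 hours, and select the time that distinguishes the diets best.

State the outcome as fasting-associated steatosis, giving the duration. Longer fasts are not known to help, and the procedure should not be assumed to work in adults. Darkness alone establishes neither the type of lipid nor the presence of inflammation or fibrosis.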